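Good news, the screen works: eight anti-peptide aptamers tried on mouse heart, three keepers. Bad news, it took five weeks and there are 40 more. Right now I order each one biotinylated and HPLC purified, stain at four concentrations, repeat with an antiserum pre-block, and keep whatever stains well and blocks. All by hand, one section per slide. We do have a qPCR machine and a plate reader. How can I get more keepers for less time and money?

Screen cheaply first, and save the full workup for the winners.

1. Order all 40 at the smallest scale, desalted, with a shared tail that anneals to one biotinylated oligo. Test this on your three keepers first, and use desalted 5′-biotin versions if the tail interferes.
2. Compare binding to target and unrelated peptides on plates with streptavidin-HRP, dropping only clear failures.
3. Stain survivors at one concentration, whichever suited your keepers, with four to six sections per slide separated by hydrophobic pen. Include a keeper and a scramble, and block heart's abundant endogenous biotin.
4. Titrate and antiserum-block only the good stainers, then buy keepers HPLC purified.
5. Recheck good stainers that don't block, including earlier rejects, since antiserum can leave part of a peptide uncovered. Keep them if they bind antibody-captured peptide (qPCR, against no-peptide beads) and soluble target reduces their staining.

If they retain primer sites, qPCR of unlabelled aptamer eluted from washed sections can replace step 2, although it also rewards nonspecific sticking.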